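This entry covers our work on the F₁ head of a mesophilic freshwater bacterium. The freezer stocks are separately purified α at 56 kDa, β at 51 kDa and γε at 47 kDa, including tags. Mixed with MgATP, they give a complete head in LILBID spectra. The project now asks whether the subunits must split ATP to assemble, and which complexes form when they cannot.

Most people would first replace ATP with AMP-PNP and read a missing ring as proof that hydrolysis is required. However, AMP-PNP can give nothing beyond α₂β₂γε in an enzyme that assembles fully with ADP. Entry of the third pair seems unusually sensitive to what occupies the nucleotide site.

1. Set up ATP, ADP, ATPγS, AMP-PNP and nucleotide-free reactions together. This matters most, because no analogue can speak for the others. Mix α, β and γε at 3:3:1 with 2 mM MgCl₂ and, where included, 2 mM nucleotide. Leave for one hour at 4 °C.

2. Calculate every rung so that you recognize partial products. M(n) = 47 + 107n gives 154, 261 and 368 kDa. Mark M/z for charges one to five, along with versions lacking the easily lost ε.

3. Desorb gently from ammonium acetate containing the same nucleotide and magnesium. Diluting these gives sharper peaks but breaks up the complexes.

4. Record the largest species in each tube, since dimers do not prove ring closure. Trust an absence at 368 kDa only if ATP gives that mass at identical settings. Complete rings with ADP show that ATP hydrolysis is unnecessary, whatever AMP-PNP does.

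5. Look for missing species by size-exclusion chromatography, because weak complexes can survive a column yet disappear from spectra. Adding δ gives a second check, as it appears to bind only finished rings.

6. Compare ATPase activity with cell-assembled enzyme, because the right mass does not ensure function. Reconstituted material may be a hundredfold less active or worse, although incomplete assembly blurs the comparison.

The AMP-PNP effect has limited support and other labs' results are mixed, so verify it with these stocks. A spectrum ending at 261 kDa cannot tell you whether the ring never closed or merely broke easily.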